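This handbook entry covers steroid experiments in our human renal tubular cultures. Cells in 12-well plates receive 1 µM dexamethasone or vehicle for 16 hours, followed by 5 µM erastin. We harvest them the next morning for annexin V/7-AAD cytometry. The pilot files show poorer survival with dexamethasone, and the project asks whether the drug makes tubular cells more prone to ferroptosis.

Erastin kills slowly, so a morning harvest catches the response partway through. Dexamethasone lowers glutathione, which favors early death, but it also raises ferritin and restricts labile iron, which may dominate later. Excess death at about 16 hours can become reduced death by about 24.

1. Harvest parallel wells at 12, 16, 20, 24 and 28 hours, extending until most erastin controls are dead. Hold pretreatment fixed and collect floating cells. This series matters most, because one harvest cannot reveal a change of direction.

2. Score double-negative cells as viable. For each replicate and harvest, calculate R = viable fraction with dexamethasone and erastin / viable fraction with vehicle and erastin. R below 1 shows sensitization, and R above 1 shows protection.

3. Test the treatment-by-time interaction. Also require opposite effects before writing "reversal", because a shrinking gap can produce an interaction too.

4. Measure glutathione, ferritin heavy chain and labile iron in both phases, with steroid-only wells. For iron, apply 1 µM FerroOrange in serum-free medium for 30 minutes and read at once, unwashed. Ferritin alone is insufficient because it can rise while cells are still sensitized.

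5. Support late protection with LDH release and C11-BODIPY oxidation, and establish ferroptosis by rescue with ferrostatin-1 and deferoxamine. If cumulative death falls within an arm, look for lost cells or regrowth.

6. Compare sorafenib and FINO2 with RSL3 and FIN56, recording exposure times. Protection may be absent with the latter pair, which does not rule it out for erastin.

7. Titrate the steroid and knock down the glucocorticoid receptor, which should remove protection and weaken ferritin induction. Then knock down ferritin or restore iron, because the iron mechanism still rests on correlation.

The reversal is documented in only one line, so establish whether and when it occurs in each new culture.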